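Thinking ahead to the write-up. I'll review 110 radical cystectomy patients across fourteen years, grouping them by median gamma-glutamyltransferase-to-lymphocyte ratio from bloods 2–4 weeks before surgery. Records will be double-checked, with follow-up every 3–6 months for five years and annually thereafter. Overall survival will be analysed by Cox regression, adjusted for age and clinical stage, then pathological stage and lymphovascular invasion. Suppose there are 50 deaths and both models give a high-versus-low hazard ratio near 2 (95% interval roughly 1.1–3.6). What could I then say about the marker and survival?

The first thing to consider is whether a high ratio simply marks more advanced cancer. If so, adding pathological stage and lymphovascular invasion should pull the hazard ratio towards 1. It stays near 2, so those features are unlikely to explain it.

Are 50 deaths enough? They support roughly five model terms, about what I have if stage is grouped simply. The median split was chosen in advance, so I haven't inflated the effect by searching for a cut-off. The modest sample shows up in the interval, which runs from about 10% higher hazard to more than triple. My claim is prognostic, so it doesn't require the marker to cause the deaths.

I could write: "In this retrospective cohort, a high preoperative gamma-glutamyltransferase-to-lymphocyte ratio was associated with about twice the hazard of death from any cause after radical cystectomy (95% interval roughly 1.1–3.6), independently of age, stage and lymphovascular invasion, supporting it as a candidate prognostic marker."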